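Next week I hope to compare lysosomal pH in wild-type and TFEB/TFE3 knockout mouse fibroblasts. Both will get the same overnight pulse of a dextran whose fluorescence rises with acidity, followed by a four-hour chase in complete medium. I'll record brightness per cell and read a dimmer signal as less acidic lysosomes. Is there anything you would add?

These knockouts can accumulate less dextran even when fed, so dim cells could have perfectly acidic lysosomes. The deficit isn't seen uniformly across labs, so measure it in your pair.

Use dextran carrying both your sensor and a pH-insensitive dye, and compare background-subtracted reference fluorescence after the chase. If the knockouts contain less, try raising their pulse concentration until the reference signals overlap. Calibrate the sensor-to-reference ratio in each line using buffers of known pH with ionophores. Base your pH comparison on those calibrated ratios in similarly loaded cells.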